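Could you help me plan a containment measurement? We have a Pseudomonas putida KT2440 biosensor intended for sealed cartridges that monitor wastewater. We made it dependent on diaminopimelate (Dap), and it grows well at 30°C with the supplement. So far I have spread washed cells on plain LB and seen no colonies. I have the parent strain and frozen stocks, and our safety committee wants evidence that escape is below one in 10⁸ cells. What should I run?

Add an osmoprotective agar to the assay and plate every culture on both it and LB. Dap is needed to cross-link the cell wall. A mutant that partly overcomes the requirement may burst on LB yet grow in gentler surroundings, so your blank plates could overstate containment.

1. Sterilize two solutions separately by autoclaving. One contains 75 g/L brain-heart infusion and 20 g/L agar, and the other contains 200 g/L sucrose and 10 mM magnesium sulfate. Blend them one to one.

2. Pour this agar and LB without Dap for selection, and with 50 µg/mL Dap for viable counts. Check that your biosensor grows well on both supplemented versions.

3. Grow several cultures from separate colonies, wash away the Dap, and split each among the four plate types, diluting for the viable counts. Take the parent through the same procedure.

4. Incubate at your usual 30°C and recount until the totals level off, since escapees can be slow.

5. Streak each candidate onto the same Dap-free medium that produced it. Moving a fragile isolate to LB could make a real escapee look false.

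6. Calculate confirmed escapees per viable cell plated, with a confidence interval, separately for the two media. For zero colonies, the 95% upper limit is 3/N, where N is viable cells plated. You need more than 3 × 10⁸ cells on each medium, so aim for 10⁹ spread over several plates.

7. Give the committee both results and rest your claim on the less favorable one.

The evidence for this effect comes from a few E. coli strains, so no conversion factor exists for your organism. Your paired plates will show whether it matters, although the media differ in nutrients as well as osmotic support. Test persistence in the wastewater separately, and repeat the assay after any further deletion or change of host.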